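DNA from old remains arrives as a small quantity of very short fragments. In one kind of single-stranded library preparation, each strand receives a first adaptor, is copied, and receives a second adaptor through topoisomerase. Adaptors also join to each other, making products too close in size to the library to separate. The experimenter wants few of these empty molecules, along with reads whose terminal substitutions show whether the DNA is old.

Begin with the source of the evidence. Cytosine deaminates to uracil, especially near fragment ends, and is read as thymine. Destroying dimers through an adaptor uracil, using uracil-DNA glycosylase (UDG) and APE 1, therefore also attacks the informative strands.

The earlier copy is no guarantee. Topoisomerase joins the second adaptor to the original strand, and the copy is completed only by fill-in, after digestion has cut its template. The 3′ C-to-T rise can vanish while yield, insert size and mapping look normal. Why the 5′ rise survives is unknown.

It follows that dimers must be suppressed without attacking uracil:

1. Use a short, HPLC-purified, 5′-phosphorylated first adaptor with dSpacer, a stable abasic analogue, replacing the uracil near its 5′ end.
2. Ligate, copy with Taq, attach the second adaptor and purify.
3. Omit both enzymes. Fill in at 72°C for five minutes in the PCR mix before denaturing, and amplify with a uracil-tolerant polymerase.

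Include a blank and an input dilution series, since suppression weakens at very low input. The evidence is narrow, so sequence shallowly and confirm that C-to-T rises at both ends.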